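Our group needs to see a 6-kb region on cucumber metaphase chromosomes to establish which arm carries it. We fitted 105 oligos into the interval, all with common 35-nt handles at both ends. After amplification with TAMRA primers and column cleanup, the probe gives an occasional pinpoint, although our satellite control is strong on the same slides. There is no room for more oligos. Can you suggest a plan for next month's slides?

You can put more dye on each bound molecule by using the handles to capture secondary oligos. Because your probe is double-stranded, there are four handle sequences to fill. A conventional pair of secondaries would occupy only half, capping each strand at three dyes rather than five.

First, drop the 2 nt at the genomic edge of each handle sequence. Have the two resulting 33-mers and, crucially, their two reverse complements synthesized with TAMRA at both termini. Pool them as a 10 µM working stock. Mixing complements looks wasteful, but the signal improves even though they can form duplexes.

Next, bring roughly 1 µL of stock and 1 µL of your existing probe to 18–20 µL with the usual hybridization ingredients. Denature them in one tube, hybridize to denatured chromosomes overnight at 37°C, and wash. You need neither single-strand preparation nor a separate detection round.

Finally, run controls with two secondaries and with none, using unchanged camera settings. Targets of a few kilobases can be detected this way, but experience with them is slight.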